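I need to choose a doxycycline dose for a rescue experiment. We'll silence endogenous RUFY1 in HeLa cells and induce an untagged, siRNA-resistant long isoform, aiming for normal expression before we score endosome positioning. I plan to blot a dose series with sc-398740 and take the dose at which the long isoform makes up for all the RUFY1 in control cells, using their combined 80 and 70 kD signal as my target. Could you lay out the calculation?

On HeLa blots, the 70 kD band from sc-398740 is non-specific and survives RUFY1 silencing, while the 80 kD band reports the long isoform. The lower band's resemblance to short RUFY1 in size does not make it a measure of that protein. Your proposed target thus includes unrelated signal, and raising the long isoform to match it would lead you to overexpress your construct.

Set the target from endogenous long isoform, which this blot does measure.

1. Run control-siRNA cells, uninduced knockdown cells and the induced dose series on one gel, at equal protein loads.
2. In each lane, divide the background-subtracted 80 kD signal by α-tubulin.
3. Divide each result by the control-siRNA value to get the fraction of normal expression restored.
4. Plot that fraction against doxycycline concentration, labeling the axis "long-isoform RUFY1 relative to control."

Expect the lower band to remain in the uninduced knockdown lane, where it gives no reason to add more siRNA. For the positioning assay, use the dose that brings the normalized 80 kD value closest to 1.0.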